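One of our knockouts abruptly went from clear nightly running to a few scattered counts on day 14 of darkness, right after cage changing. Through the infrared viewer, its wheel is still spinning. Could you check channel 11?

I can't access channel 11 or your recording system, but a spinning wheel with almost no counts straight after a cage change most likely means the sensor was knocked out of alignment. A loose plug or damaged lead is next, followed by a failed switch.

Using the infrared viewer, turn the wheel ten times by hand while someone watches the live counts, keeping screen light away from the mice. If counts are missing, reseat the cage and wheel, check that the magnet or cam is present and passes the switch properly, and push the connectors home. If that fails, move the lead to a spare input that you know works. Restored counts implicate channel 11 itself, while continued silence means you should replace the sensor or cable. Check also that leads or cages weren't swapped, in which case the running will appear on another channel.

If every turn registers, watch the mouse during its expected active phase and check its condition, food and water, since it may only be running briefly.

For a recording fault, mark the gap as missing data so that it isn't scored as arrhythmia. The first 13 days remain usable. Record another seven to ten days and fit them separately, because cage changing can shift phase, and spin-test each wheel after future changes.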